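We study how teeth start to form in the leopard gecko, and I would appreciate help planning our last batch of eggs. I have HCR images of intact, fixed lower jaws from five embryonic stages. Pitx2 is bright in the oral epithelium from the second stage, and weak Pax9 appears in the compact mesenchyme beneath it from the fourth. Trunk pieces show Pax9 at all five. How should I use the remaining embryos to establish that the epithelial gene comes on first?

Spend them on fresh-frozen sections, and date both genes from that material. You are comparing a bright surface signal with a faint one in dense tissue. Whole-mount staining can miss the early phase of the faint one, which would produce your sequence even if the genes started together. Pax9 in the trunk does not establish sensitivity in the jaw, and a stronger probe mix would not make a negative jaw trustworthy.

1. Prioritize the first three stages, where Pax9 seemed absent, and include a later one as a positive reference. Allow several embryos for each.
2. Dissect promptly in cold RNase-free PBS, staging by anatomy.
3. Place each unfixed head in OCT, freeze it at once on dry ice, and keep it at −80°C.
4. Collect consecutive 12–20 µm sections of the entire jaw on charged slides, since the first domain may be tiny.
5. Fix the slides for about 15 minutes in cold 4% paraformaldehyde.
6. Give them five minutes each in 50%, 70%, 100%, and fresh 100% ethanol, then rinse in PBS. Leave out protease at first.
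7. Prehybridize at 37°C for 10–30 minutes and apply both probe sets at 4–16 nM. Choose the concentration with the best signal over background in the youngest positive jaw.
8. Wash and amplify as usual, assigning Pax9 a channel with little autofluorescence. Keep confocal settings constant.
9. Accept only reproducible signal above adjacent no-probe sections, and move to younger stages until the jaw is negative.

State each earliest detection along with the preparation. A positive youngest sample means onset at or before that stage, and a shared first stage leaves the order open.

These settings are starting points. The concern rests on limited mouse evidence, and the delay in gecko is unknown, so compare sections with your intact jaws stage by stage.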